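A microbiologist would naturally expect related proteins to tolerate a reporter at the same end. Yet a placement that allows one to be delivered into host cells by type IV secretion can hinder its relative, possibly by hiding a signal. Both fusions may be well expressed.

Similarly, phosphopeptides given tandem mass tags can escape enrichment tips that hold their unlabelled forms, while the purity of what remains looks excellent. In each case, a label changes an interaction without disturbing the usual quality check.

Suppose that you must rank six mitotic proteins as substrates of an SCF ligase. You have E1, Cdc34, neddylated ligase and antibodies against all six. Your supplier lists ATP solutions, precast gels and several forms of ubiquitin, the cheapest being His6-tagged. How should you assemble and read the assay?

The cheap option would put a label into every reaction, where it might obstruct some partners more than others.

| Case | Carrier | Label | False comfort |
|---|---|---|---|
| Secretion | Bacterial protein | Reporter | Good expression |
| Enrichment | Phosphopeptide | Mass tag | High purity |
| Your assay | Ubiquitin | His6 | Strong control ladder |

A sensitive candidate would therefore be ranked too low, with no sign of trouble.

His6-ubiquitin can indeed suppress one substrate's modification and spare another's with the same ligase. The mechanism is unsettled, so don't exempt candidates by their charge. Unlike the secretion assay, yours needs no label. Use 75 µM untagged ubiquitin with 0.2 µM substrate, take a time course from 0 to 90 minutes, and probe with the substrate antibodies. Rank by the initial ligase-dependent fractional loss of unmodified protein. If a tag becomes necessary, validate it against untagged ubiquitin for all six.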